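When two routes lead to one outcome, closing one can leave the outcome standing while changing how it comes about.

Aphids grow poorly on certain virus-infected plants because they are put off feeding. On hosts with defective RNA silencing, they feed readily yet still grow poorly, apparently from toxicity, possibly because a viral protein is freed to act elsewhere. Weighing them misses the switch.

Likewise, activated immune cells called dendritic cells do little glycolysis when galactose replaces glucose. Respiration rises to cover their energy needs, so their growth signalling looks falsely indifferent to glucose. In both cases, an unwatched process has taken over.

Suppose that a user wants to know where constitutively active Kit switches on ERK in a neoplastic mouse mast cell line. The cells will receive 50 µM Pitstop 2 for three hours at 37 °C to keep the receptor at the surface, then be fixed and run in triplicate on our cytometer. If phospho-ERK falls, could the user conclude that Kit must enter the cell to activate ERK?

This design also shuts one route and records only a distant consequence, so a replacement would go unseen. Clathrin uptake, which Pitstop 2 blocks, corresponds to glycolysis, and uptake through membrane rafts is the probable counterpart of respiration. There is a twist that neither comparison predicts: diverted Kit appears to be destroyed faster. A fall in phospho-ERK could be credited to location when there is simply less receptor.

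We could not support that conclusion, because clathrin blockade alone can deplete mature Kit within three hours. Results differ between laboratories, so test your own line. Run vehicle, 50 µM Pitstop 2, 1 µg/mL fresh filipin to disrupt rafts, and both drugs added together. After three hours, stain for Kit and blot its mature form, at about 160 kDa, against a loading control. Filipin alone will show whether cholesterol disruption affects ERK. Interpret the double block only if Kit lines the plasma membrane and its mature band matches vehicle.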